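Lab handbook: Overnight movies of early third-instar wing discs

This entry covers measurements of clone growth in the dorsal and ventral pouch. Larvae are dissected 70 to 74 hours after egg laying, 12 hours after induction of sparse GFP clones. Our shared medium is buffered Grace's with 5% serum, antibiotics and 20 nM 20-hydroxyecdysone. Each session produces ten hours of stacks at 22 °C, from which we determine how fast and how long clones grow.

1. Add adenosine deaminase (ADA) to 8.3 ng/ml on the day, using 41.5 µl of fresh 10 µg/ml dilution per 50 ml. The shared recipe mainly suits older discs, and young ones may slow in it without visible damage. ADA removes adenosine, an inhibitor of fly cell proliferation that larvae normally clear.
2. Log the specific activity and serum lot. Both vary, so the dose may need titration.
3. Omit methoprene, because this juvenile hormone analogue reportedly brings no benefit here.
4. Start with sibling discs in ADA and vehicle from dissection, scoring late growth and mitoses. The recommendation rests on qualitative experience and needs checking with our reagents.
5. Leave some discs unimaged, so that phototoxicity can be recognised.
6. Plot ln(V₂/V₁)/(t₂ − t₁) hourly from three-dimensional volumes. Areas miss thickening, and whole-movie averages conceal plateaus.
7. Read the ADA comparison before calling any plateau intrinsic. Prolonged growth implicates the medium. Otherwise, investigate oxygen, compression and insulin signalling.
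8. Pilot any run beyond 12 hours or at 25 °C, since these conditions are not established.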